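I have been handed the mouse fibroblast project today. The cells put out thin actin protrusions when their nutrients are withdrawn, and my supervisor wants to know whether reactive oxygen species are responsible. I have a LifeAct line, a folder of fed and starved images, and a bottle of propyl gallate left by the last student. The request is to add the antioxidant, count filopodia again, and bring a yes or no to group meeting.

First I need to ask what this antioxidant produces. In starved U2OS cells, 20 µM propyl gallate increases filopodia, probably by mimicking superoxide dismutase and turning external superoxide into H₂O₂, the actual signal. If fibroblasts behave similarly, I could report "no" when the answer is yes. That mechanism is inferred from one cell line, so I must check it here.

I'll titrate H₂O₂ on fed cells around 0.2 mM for two hours, looking for a nontoxic dose that induces filopodia. Then I'll confirm that catalase, starting at 60 µg/mL, blocks that dose.

My deciding comparison is starvation with and without catalase, with heat-inactivated enzyme as a control. From each experiment's mean counts, I'll calculate the fraction inhibited as (starved − starved with catalase) / (starved − fed). Propyl gallate goes on fed, starved, and catalase-treated starved cells, with ethanol matched.

If catalase suppresses induction and peroxide reproduces it, I can argue for extracellular H₂O₂, more strongly if catalase also cancels a gallate increase. If catalase does nothing, intracellular oxidants remain possible.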